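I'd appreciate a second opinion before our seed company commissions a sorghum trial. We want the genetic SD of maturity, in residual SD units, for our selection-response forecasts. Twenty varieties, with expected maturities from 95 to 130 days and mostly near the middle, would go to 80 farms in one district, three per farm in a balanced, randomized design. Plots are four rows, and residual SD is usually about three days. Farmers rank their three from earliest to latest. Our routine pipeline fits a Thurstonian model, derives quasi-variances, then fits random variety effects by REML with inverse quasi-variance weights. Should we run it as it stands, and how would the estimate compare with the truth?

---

A range of 95 to 130 days, concentrated centrally, suggests a genetic SD near eight days, or roughly 2.5 to 3 residual SDs. Each variety appears on twelve farms. Ranking within farms removes additive farm effects, one district limits interaction, and four-row plots limit neighbor effects. Farmers should see such large differences easily.

That ease bothers me, because rankings reveal distance only through occasional reversals. The residual SD of a difference is about 4.2 days, so varieties ten days apart swap only about once in a hundred comparisons. The earliest and latest could easily rank first or last on all twelve farms. Their fixed Thurstonian effects would then have no finite estimate, and the software would return arbitrary extreme values with enormous quasi-variances.

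The weights are meant just to account for precision, but here they also decide which varieties count. REML treats those quasi-variances as known and unrelated to the true effects, when they are largest precisely because a variety is extreme. Two varieties 17.5 days from the mean supply about half the total sum of squares if the SD is eight. Effectively discarding them would lower the SD by around a quarter.

Sparse rankings can also inflate the fitted spacing among the remaining varieties, which pushes the other way. I therefore lean toward an underestimate, and overly pessimistic response forecasts, but I'm surer that the pipeline is unreliable here than of the net bias.

I would keep the field design and replace the two-stage analysis with a single hierarchical Thurstonian model, estimating the variety variance directly from the rankings with residual SD fixed at one. A variety that always comes first then counts as evidence of a wide spread. Before commissioning, I'd simulate this exact design at the expected maturities to confirm that the resulting interval is narrow enough for the forecasts.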